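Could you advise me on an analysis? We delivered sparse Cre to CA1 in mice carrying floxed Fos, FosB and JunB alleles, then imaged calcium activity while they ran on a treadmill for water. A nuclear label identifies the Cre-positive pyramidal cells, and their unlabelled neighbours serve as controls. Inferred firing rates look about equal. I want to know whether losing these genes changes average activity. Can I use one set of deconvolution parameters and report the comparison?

Yes, process both groups identically and compare their inferred rates as usual. Shared settings become a concern when CA1 cells are sorted by Fos reporter induction, because induced cells give smaller calcium transients per spike in slices and are probably undercounted. Your groups are defined by gene deletion, and cells lacking Fos, FosB and JunB give about the same signal per spike as wild-type cells. Calculate the knockout-to-control difference within each mouse, estimate its confidence interval across mice, and report similar inferred activity without a correction.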